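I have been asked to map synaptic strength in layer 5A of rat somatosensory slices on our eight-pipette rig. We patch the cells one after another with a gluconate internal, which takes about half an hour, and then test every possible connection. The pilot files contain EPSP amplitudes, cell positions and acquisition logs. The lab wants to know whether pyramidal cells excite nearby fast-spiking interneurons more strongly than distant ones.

Above all, I need each cell's break-in time. Whole-cell dialysis of these pyramidal cells appears to raise release probability even without added chelator, nearly doubling EPSPs over 20–30 minutes. If we patch from the centre outwards, patching order could masquerade as an effect of distance.

I will first follow freshly patched, untreated pairs for 50 minutes, evoking two spikes at 10 Hz every ten seconds. Growth with fewer failures and a lower paired-pulse ratio (mean EPSP2 divided by mean EPSP1) would suggest increased release.

That alone won't identify the responsible cell. I will hold an interneuron for at least 45 minutes and use a spare pipette to patch a fresh connected pyramidal cell, then do the reverse in other slices. Whichever replacement restarts the growth tells me whose clock matters. I expect the pyramidal cell, though the evidence is limited.

For the map, I will compare distances at matched dialysis times, reporting early and plateau values separately. Early values are probably closer to the intact synapse. Our layer 2/3 routine cannot vouch for this one, because the equivalent connection there stays stable.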